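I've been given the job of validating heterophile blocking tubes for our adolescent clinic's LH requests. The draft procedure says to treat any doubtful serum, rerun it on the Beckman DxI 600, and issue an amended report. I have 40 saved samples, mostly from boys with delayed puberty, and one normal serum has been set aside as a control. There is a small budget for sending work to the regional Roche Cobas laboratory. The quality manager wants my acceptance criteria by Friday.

The amended report is the part that worries me. With Beckman LH, the tube can manufacture a high result. I should plan for a cluster of nearly unchanged samples and a scattered upper tail, running from double to roughly forty times baseline, that Roche doesn't show. A criterion based on the median shift could pass while some boys received badly wrong results.

One normal serum won't do either, as it would quite likely land in the quiet cluster. I'll collect several that are free of interference.

Before any bench work, I'll check the reagent description for anti-mouse antibody. The goat anti-mouse coating on the particles is thought to interact with the blocker's mouse antibodies, though that hasn't been proved. With that coating present, our procedure should make another platform the first response to a doubtful LH.

The budget will go toward testing every sample and control at both sites, before and after treatment. From those results I'll compute after/before ratios and draw them on a log scale. My summary needs the median and range, plus the proportions that at least doubled or halved. I'll include the Wilcoxon signed-rank test, but nonsignificance won't count as a pass.

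To separate change from noise, I'll run replicates and flag shifts exceeding 2.8 times their coefficient of variation. I'll also calculate the typical Beckman/Roche ratio in untreated sera so that I know what agreement looks like.

Then I'll judge the flags individually. Dropping into agreement suggests that interference was removed. Going up on the DxI alone suggests that we created an artifact, and the procedure must forbid amending a report to that value. Samples that disagreed beforehand stay under investigation regardless, and I'll ask Beckman what it offers for interference aimed at goat antibodies or the alkaline phosphatase label.

Little evidence exists on how rates vary between products and populations, so my conclusions will cover only the tubes we test.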